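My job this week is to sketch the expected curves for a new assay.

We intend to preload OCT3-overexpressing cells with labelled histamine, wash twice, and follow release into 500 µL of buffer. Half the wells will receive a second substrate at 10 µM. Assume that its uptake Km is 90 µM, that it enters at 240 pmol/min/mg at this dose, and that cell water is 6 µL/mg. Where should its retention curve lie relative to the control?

My first sketch would put it just below, from 10% occupancy and a little exchange. But that counts competition at only one of the places where two molecules need the same thing. Whichever gets there in quantity can shut the other out. On test strips that use one antibody twice, plentiful detector seems to do this, masking the target before it can be captured.

Where else could my substrates meet? Dividing 240 by 6 gives up to 40 µM inside after a minute, and the uptake Km says nothing about binding there. Histamine could be held back, putting my sketch on the wrong side.

That happens with OCT1: sumatriptan, well below its Km, roughly doubles retained dobutamine within two minutes, though an inner site is unproven. Neither low occupancy nor unimpaired uptake promises a small effect. I can't assume that OCT3 follows suit, so I'll draw both possibilities. To choose, I'll measure retention at zero, 30 seconds, and 2, 5 and 10 minutes, run empty-vector cells alongside, and assay the second substrate in the lysates.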